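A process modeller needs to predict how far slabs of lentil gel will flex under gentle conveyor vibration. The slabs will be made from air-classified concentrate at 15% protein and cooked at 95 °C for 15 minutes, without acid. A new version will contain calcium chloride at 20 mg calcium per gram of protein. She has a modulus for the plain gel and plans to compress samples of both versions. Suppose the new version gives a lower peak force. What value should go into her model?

Start from what the model needs. For a mainly elastic gel under a small oscillating shear stress,

strain amplitude ≈ stress amplitude / G′,

where G′ is the storage modulus.

Now consider how a peak force arises. The probe squeezes the sample far beyond its linear range, to where voids concentrate stress and the material may crack. For a fixed geometry and test speed, write hardness as

H = k × G′ × f,

where k covers the test setup and f collects everything that departs from small-strain behaviour. Dividing the fortified gel by the plain one gives

H(Ca) / H(plain) = [G′(Ca) / G′(plain)] × [f(Ca) / f(plain)].

Scaling the old modulus by the hardness ratio therefore assumes that calcium leaves f alone. That assumption fails here. In unacidified, heat-set gels of air-classified lentil, pea and faba bean concentrates, calcium chloride lowers hardness while G′ shows no clear change. The scaled modulus would be too low, and the predicted flexing too large.

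One ratio cannot supply two unknowns, so G′ needs its own measurement:

1. Divide one batch into replicate portions with and without calcium, and heat them identically.
2. Find the linear strain range, then measure G′ within it at one frequency, such as 1 rad/s.
3. Compress matching samples and calculate both ratios. If hardness falls while G′ holds or rises, hardness is not tracking small-strain stiffness.
4. Photograph cut faces to record any voids.

The algebra does not say why f falls. Trapped air could do it, and so could a coarse, brittle network, and the photographs won't separate the two. The flexing calculation needs neither explanation.

Report the reduced peak force as lower hardness. For the model, repeat the small-strain measurement at a frequency representative of the conveyor, and enter that measured G′.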